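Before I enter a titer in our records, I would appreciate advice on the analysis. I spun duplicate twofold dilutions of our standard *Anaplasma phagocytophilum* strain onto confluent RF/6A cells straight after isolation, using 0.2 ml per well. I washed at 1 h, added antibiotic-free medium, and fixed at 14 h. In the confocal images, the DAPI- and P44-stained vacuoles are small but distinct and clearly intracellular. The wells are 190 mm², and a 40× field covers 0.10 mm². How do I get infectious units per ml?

You can count these images and scale up in the usual way.

Vacuole counts become misleading when infected RF/6A cells are left beyond about 18 h. Bacteria then leave by exocytosis, which removes original vacuoles and starts secondary ones nearby. This is why plates intended for fixation at 24 to 26 h receive chloramphenicol at 16 h. You fixed at 14 h, before release begins, so there was nothing to block. These vacuoles also do not fuse, so each one you see represents one infectious unit from your inoculum.

1. Select dilutions with intact monolayers and fewer than 50 vacuoles per 40× field. Use at least two neighboring dilutions if you can.
2. Choose four fields per dilution in each series by a fixed pattern, so that bright or crowded areas do not attract your attention.
3. Score intracellular vacuoles positive for both DAPI and P44. Count each vacuole once, however many bacteria it contains, and look through the full depth of the cells.
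4. Calculate the mean per field for each dilution, including any fields with no vacuoles.
5. Confirm that the means roughly halve from one dilution to the next and that the duplicates agree. If they do not, look for crowding or a pipetting error.
6. Apply the formula: infectious units/ml = mean per field × (well area ÷ field area) × fold dilution ÷ inoculum volume in ml. Your area ratio is 1,900 and your volume is 0.2 ml, so this reduces to mean × fold dilution × 9,500.
7. Average the estimates from the usable dilutions, and record the result together with the fixation time.

The practical concern with young vacuoles is overlooking faint ones. Yours are distinct, and a colleague's blind recount of a few fields will show whether the scoring is consistent. Report the calculated titer without adjustment. It describes the preparation at the moment you plated it.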